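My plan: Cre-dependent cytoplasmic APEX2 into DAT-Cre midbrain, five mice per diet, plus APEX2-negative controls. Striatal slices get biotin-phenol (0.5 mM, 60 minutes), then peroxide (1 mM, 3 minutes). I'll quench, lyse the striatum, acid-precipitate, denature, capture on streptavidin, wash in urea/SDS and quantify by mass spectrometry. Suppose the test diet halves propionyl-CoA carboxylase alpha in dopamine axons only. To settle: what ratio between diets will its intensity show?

The thing to work out is how this protein reaches your beads. Propionyl-CoA carboxylase alpha sits in the mitochondrial matrix, where radicals from cytoplasmic APEX2 barely reach. However, it naturally carries covalently attached biotin. That survives acid precipitation and denaturation, so streptavidin will capture it through your urea/SDS washes, whether or not it ever met APEX2.

Because you lyse the whole striatum, you collect it from resident neurons, glia and all incoming axons. As a rough estimate, dopamine axons contribute 1 to 5% of that pool. Halving their share lowers the total by only 0.5 to 2.5%. Even a generous 10% share gives a ratio of 0.95, and they would need to supply 40% to bring it down to 0.8.

Could APEX2 labelling of newly made precursor in the cytoplasm restore specificity? Import takes roughly minutes, whereas the mature enzyme lasts days, so that pool is tiny and only a fraction would be labelled. It cannot compete with an enzyme that is already largely biotinylated in every cell.

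Expect a test-to-control ratio of about 1, roughly 0.98, which you won't be able to distinguish from no change. The protein should be similarly intense in your APEX2-negative samples, and subtracting those will leave mostly noise. An unchanged signal would therefore say nothing against a real halving in dopamine axons. To see that, use quantitative immunostaining within labelled dopamine axons, or isolate mitochondria tagged in DAT-Cre neurons from the striatum and measure it there.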